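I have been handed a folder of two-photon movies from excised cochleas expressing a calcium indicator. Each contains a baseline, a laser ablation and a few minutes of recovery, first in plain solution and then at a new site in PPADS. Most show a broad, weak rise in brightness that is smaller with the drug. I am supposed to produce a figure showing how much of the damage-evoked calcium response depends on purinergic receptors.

My first instinct is to plot ΔF/F₀ with and without drug. But would this tissue have brightened with no indicator in it? Damaged cochlear epithelium can, probably because shrinking cells alter its optics. That signal lasts roughly a minute and falls in PPADS, so neither recovery nor blockade helps me.

What the folder lacks is indicator-negative littermates. I need several, as the effect is intermittent, with age, turn, depth, power, gain and lesion size matched. They must go through the same drug sequence, and both genotypes need drug-free pairs to reveal order effects. I know of no dependable amplitude I could borrow instead.

I will subtract quiet background, take F₀ over the 30 seconds before each lesion, and compare ΔF = F − F₀, because the negatives' low baselines would inflate ratios. For each cochlea, I will then take the first response minus the second.

I can write "calcium" if the signal follows cells confirmed to express the indicator, and both its size and its drop clearly exceed those in negatives. Until then, my legend says "PPADS-sensitive fluorescence increase".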